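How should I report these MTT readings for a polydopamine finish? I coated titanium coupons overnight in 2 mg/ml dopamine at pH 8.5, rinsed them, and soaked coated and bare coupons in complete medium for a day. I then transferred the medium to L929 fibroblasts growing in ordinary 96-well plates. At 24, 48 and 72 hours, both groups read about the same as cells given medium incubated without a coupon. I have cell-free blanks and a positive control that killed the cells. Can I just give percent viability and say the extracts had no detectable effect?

MTT data arise when living cells reduce a tetrazolium salt to colored formazan, so absorbance reflects the number of cells multiplied by the activity of each. In your experiment, a coupon can change either quantity only by altering the medium.

Polydopamine does complicate interpretation when cells grow directly on a substantial coating over an already supportive surface. They can attach better but divide more slowly, giving a signal above control for about 12 hours and below it over 24–72 hours. That deficit reflects fewer cells with unchanged individual activity. Reports differ between laboratories, so anyone seeding onto the film should check with their own time course and cell counts.

However, you transferred only the medium. Your fibroblasts all sat on ordinary plastic, so the contact needed for that effect was absent. Go ahead with the usual analysis.

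1. Subtract the matching cell-free blank from each reading. Check that blanks containing extract resemble those containing control medium.
2. At each time, calculate percent viability as 100 × corrected extract signal / corrected signal of cells given the coupon-free medium.
3. Confirm that the controls grew, that readings stayed within the assay's linear range, and that the positive control met your acceptance criterion.
4. Average technical wells within each independent extract, then report the mean and confidence interval across extracts.
5. Compare coated with bare coupon extracts, and judge both against the threshold specified in your protocol.

If those checks pass and the values stay near 100%, your reading is right: the extracts caused no detectable loss of metabolic viability under these conditions. State the soaking time, temperature and ratio of coupon area to medium volume. You need no attachment correction or search for a crossover. Just keep the conclusion about extracts, since growth on the coupons themselves is a separate question.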